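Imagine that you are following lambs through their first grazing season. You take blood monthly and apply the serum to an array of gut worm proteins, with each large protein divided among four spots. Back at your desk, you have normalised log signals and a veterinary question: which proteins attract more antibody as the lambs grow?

You might take the brightest spot. But suppose it starts high, possibly saturated, and stays there while three dimmer spots each gain one log unit. Your maximum gains nothing, and checking for a new winner raises no alarm. The mean gains three quarters of a unit.

So correlate spot pairs over time within lambs, average those correlations, and plot bright proteins that score no better than background ones. Where a flat leader hides movement, average all four log signals, leader included. Evidence from elsewhere is thin, so check that sheep actually show this.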